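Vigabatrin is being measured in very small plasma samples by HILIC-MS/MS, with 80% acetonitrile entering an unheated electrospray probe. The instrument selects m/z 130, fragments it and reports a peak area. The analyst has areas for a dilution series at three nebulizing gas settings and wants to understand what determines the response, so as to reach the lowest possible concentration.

Suppose the analyte signal T divides between [M+H]⁺, with intensity P, and its acetonitrile adduct at m/z 171, with intensity A. Defining R = P/A gives

P = TR/(1 + R) and A = T/(1 + R).

More nebulizing gas or LC flow can push R toward zero, so P can vanish even as T rises, while A approaches T. Therefore, measure both in on-column scans. If R stays small under strong drying, quantify the adduct's skeletal fragments against the labeled standard's adduct. The algebra ignores noise and fragmentation, and experimental support is narrow, so confirm the advantage in plasma.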